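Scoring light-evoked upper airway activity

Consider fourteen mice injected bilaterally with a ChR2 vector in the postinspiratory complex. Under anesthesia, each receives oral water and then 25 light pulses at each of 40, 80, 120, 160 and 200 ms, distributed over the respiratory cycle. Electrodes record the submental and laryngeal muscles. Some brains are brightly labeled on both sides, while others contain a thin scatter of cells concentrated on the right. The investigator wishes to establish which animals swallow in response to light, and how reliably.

A swallow is an all-or-none sequence in which submental activity peaks before laryngeal activity, and its duration is largely independent of the trigger. Activity in both muscles is therefore insufficient evidence of one. Although poor expression might be expected simply to remove the submental burst, sparse and uneven ChR2 can preserve both bursts while reversing their order and tying them to the pulse. Counting these events as swallows overstates reliability, and merging them with laryngeal activation conceals an abnormal response.

First, establish each animal's timing from the water trials. An absent water response may reflect excessive anesthesia. Second, calculate the lag of every event as laryngeal peak time minus submental peak time. Third, determine whether activity outlives the shortest pulses, and regress burst duration on pulse duration by animal and pattern. Fourth, assign a category.

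| Category | Muscle activity | Relation to pulse |
|---|---|---|
| Swallow | Both channels, positive lag | Outlasts short pulses, slope near zero |
| Atypical mixed response | Both channels, negative lag | Within the pulse, positive slope |
| Laryngeal activation | Mainly laryngeal | Tracks the pulse |
| No response | None evoked | Not applicable |

Uncertain trials should be flagged, because some submental activity can accompany laryngeal activation. The timing rules must recognize water swallows, but size should not be a criterion. Authentic light-evoked swallows can be roughly a third briefer and reach about half the submental amplitude.

Fifth, divide true swallows by pulses delivered, taking phase into account. Inspiration and early postinspiration are the most favorable periods, so failures late in expiration carry little weight. Sixth, count transfected neurons on each side without knowledge of the recordings, and relate response type to both the sum and the asymmetry. Animals with atypical responses are presented separately.

The reversed pattern rests on limited evidence from anesthetized mice, and no cell count can serve as a cutoff. The effects of low numbers and of imbalance have not been disentangled. An investigator can probe the distinction by illuminating one side and then both in well-transfected mice.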